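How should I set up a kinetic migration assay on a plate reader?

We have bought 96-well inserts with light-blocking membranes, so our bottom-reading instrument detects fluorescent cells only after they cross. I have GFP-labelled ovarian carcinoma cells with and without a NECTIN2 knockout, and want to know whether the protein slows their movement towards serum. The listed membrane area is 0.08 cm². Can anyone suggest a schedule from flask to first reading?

Seed densely the evening before, and starve the cells on the membrane before adding any attractant. If you harvest starved cells and start reading over serum immediately, your controls begin with their junctions destroyed. They can cross before reconnecting, giving a curve much like the knockout's. Sparse seeding has the same effect, and frequent readings cannot correct either problem.

1. Detach both lines, wash out the serum and resuspend in serum-free medium. Leave out insulin and IGF1, which can interfere with junction formation.
2. Multiply density by area to get the cell number. A starting density of 120,000 cells/cm² on 0.08 cm² requires 9,600 cells per insert.
3. Incubate for 12 hours with serum-free medium above and below, using the manufacturer's volumes.
4. Stain spare controls for α-catenin, and check viability. You want healthy cells with staining along shared borders. Because the membrane blocks light, cut it out and image its upper face.
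5. Take a baseline reading, and examine the underside of a fixed spare for cells that crossed overnight.
6. Lift the insert plate gently into a receiver containing 10% serum. Leave the upper medium serum-free, and call this time zero.
7. Read for about 6 hours if the line is fast, or 10–24 hours if it is slow. Subtract the baseline, convert fluorescence to cell number with a standard curve for each line, and divide knockout by control within each plate.

The need for settling and crowding was established for NECTIN1 in one melanoma background, so test it in your cells. Run both genotypes at high and low density, with and without settling, keeping total starvation equal. If contacts are the brake, sparse or unsettled controls should approach the knockout. If border staining is weak, adjust the density or try 24 hours of settling. Do not trust overlapping curves until you have seen junctions in the controls.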